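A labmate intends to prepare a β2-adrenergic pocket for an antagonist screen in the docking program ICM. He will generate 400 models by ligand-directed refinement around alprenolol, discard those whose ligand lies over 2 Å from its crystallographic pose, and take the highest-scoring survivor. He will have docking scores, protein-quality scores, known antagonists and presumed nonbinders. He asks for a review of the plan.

Taking the best crystal lookalike is the natural first move, but it can throw away the most useful pocket. Among refined β2 models screened in ICM, some lookalikes retrieve binders worse than the starting crystal, while some differently posed models retrieve them better.

He should shortlist 25 complexes by normalized docking and protein-quality scores, weighted equally. For each, he should list hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue. Next comes clustering on the distance 1 − (shared contacts / contacts in either complex), cut near 0.6. He should screen the crystal and every cluster's top scorer, including lone members, retaining the best of three dockings per compound.

This outperforms selection by score alone, though its advantage over his 2 Å rule is unsettled. He should therefore compare the crystal, a few passing models and equally many failing cluster representatives. Half the binders and nonbinders select each group's winner, and the remainder judge those winners, with bootstrap resampling to gauge noise.

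If the crystal wins, he should use it. Otherwise, he should keep his rule unless a rejected model wins beyond noise, in which case he should move to the cluster representatives.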